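A phase-locking score is meant to tell you whether a neuron follows rhythmic stimulation. It averages spike timings around the cycle, so a cell firing reliably at two opposite points can score nearly zero.

Mapping a visual neuron with flickering bars has a related weakness. Each bar recruits many inputs, and their sum obscures their different receptive field shapes. In both cases, combining the parts erases the evidence.

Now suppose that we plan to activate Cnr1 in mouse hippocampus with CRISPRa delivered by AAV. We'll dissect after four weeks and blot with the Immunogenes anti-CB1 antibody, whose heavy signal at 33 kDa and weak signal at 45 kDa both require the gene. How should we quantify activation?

Think of those bands as the two firing peaks, or as separate visual inputs. We don't expect them to cancel, as the spikes do, but a constant band would water down its neighbour's increase, and we might declare failure.

With this antibody, the 45 kDa band can rise two- to fivefold in culture, and a little under twofold in well-transduced hippocampus, while the 33 kDa band is unmoved. Requiring the gene doesn't mean tracking its output. So specify the upper band in advance. Use a dilution series to exclude saturation, normalise for loading, and give each band its own fold change. Because experience differs among labs, verify the increase with another antibody or a functional assay.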